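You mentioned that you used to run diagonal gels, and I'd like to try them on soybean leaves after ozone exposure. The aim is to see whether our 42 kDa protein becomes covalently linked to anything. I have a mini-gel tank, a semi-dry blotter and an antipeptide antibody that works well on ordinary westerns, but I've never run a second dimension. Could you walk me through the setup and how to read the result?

Run the first dimension nonreducing, reduce the lane, then run it sideways into a second gel. This detects disulfide links specifically.

Grind frozen control and ozone-treated leaves into 10% TCA in acetone, wash with acetone, and dissolve in SDS buffer at pH 7 with 40 mM NEM to block free thiols. First compare ordinary westerns with and without DTT. Higher bands that disappear with DTT are candidates for the diagonal; resistant ones may be background or another linkage, such as dityrosine or ubiquitin. Be wary at 50 to 55 kDa, where the Rubisco large subunit can bind some antibodies more when unreduced and mimic your protein plus a small partner. If the band matches Rubisco on a Ponceau stain, probe unreduced extract with preimmune serum or an unrelated antibody.

Run 30 to 50 µg per lane on a 0.75 mm, 10% gel. Cut out the lane and rock it in SDS sample buffer with 100 mM DTT for 20 to 30 minutes. Lay it on a 1 mm, 10% gel with a flat stacker, since the extra thickness makes insertion easier. Exclude bubbles, seal with 0.5% agarose in running buffer, and add markers alongside. Run, blot and stain with Ponceau to mark the diagonal before probing.

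Unlinked protein sits on the diagonal. A 42 kDa spot below it was in a larger complex, whose size you read from a duplicate first-dimension lane. Rubisco background would stay near 53 kDa or fade. A complex of about 84 kDa suggests a homodimer, while spots slightly above the diagonal suggest internal disulfides. Partners lie vertically in line with your spot but won't show with your antibody, so identify them by nonreducing immunoprecipitation and mass spectrometry.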